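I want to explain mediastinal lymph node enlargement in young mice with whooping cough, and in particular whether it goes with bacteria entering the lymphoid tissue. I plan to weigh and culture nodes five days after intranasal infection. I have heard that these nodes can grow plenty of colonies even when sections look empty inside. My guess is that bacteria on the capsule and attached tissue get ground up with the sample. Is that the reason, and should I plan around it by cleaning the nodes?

Your explanation is the likely one, but it isn't settled. The mismatch itself is real: on day 5, some strains making active pertussis toxin give a hundred or more colonies per mouse, with bacteria visible only on the capsule or in nearby tissue. A few interior bacteria missed by thin sections could also contribute. Flow cytometry doesn't resolve this, because the bacteria it finds with B cells may have attached during digestion.

Do plan around it, chiefly by adding sections. A strain with inactive pertussis toxin and active adenylate cyclase toxin is also culture-positive, yet plentiful inside, so growth can accompany either distribution.

Take matched nodes for culture and histology on the same day, recording their weights. Find the bacteria with a fluorescent reporter, checking its retention in recovered colonies, or with antiserum, which will pick up fragments as well.

You can fix in 4% paraformaldehyde and then transfer to 30% sucrose, allowing 24 hours at 4°C for each. Stain 10 µm lengthwise cryosections with anti-B220, anti-CD3 and DAPI, none of which specifically identifies capsule or lymphatics. Tile each entire section at 40×, scoring B-cell zones, T-cell zones, the capsule with the space just beneath it, and outside tissue separately.

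Work through several depths. The sightings expected from an interior population equal colonies per node times the fraction of the node imaged, so extend the series if you expect only one or two. Swollen nodes need more tissue imaged to reach the same fraction.

As for cleaning, test it on about three infected mice. Trim and rinse without breaching the capsule, and culture the node, trimmings and rinse apart. If the last two carry a large share, try trimming routinely and report all fractions. Colonies that remain with the node could still come from its surface or just below.

For your enlargement question, compare node weight with counts of intact bacteria in the lymphocyte zones, and use colonies to report viable bacteria associated with the node.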